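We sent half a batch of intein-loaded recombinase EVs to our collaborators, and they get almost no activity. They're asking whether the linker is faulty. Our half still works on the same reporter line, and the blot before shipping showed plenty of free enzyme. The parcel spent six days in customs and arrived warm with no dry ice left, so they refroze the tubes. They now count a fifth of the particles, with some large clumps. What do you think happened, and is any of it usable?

The shipment almost certainly did the damage. Your half still works and the blot showed free enzyme, so there is no reason to suspect the linker. Days of warmth followed by refreezing can inactivate the recombinase and rupture or aggregate vesicles, which explains the clumps and low count.

I'd write their tubes off for real experiments, since raising the dose won't make damaged material comparable. They may still do for setting up a blot.

Send a few aliquots from your half, which will also check their assay. Use a courier that replenishes dry ice, include a temperature logger, and arrange the customs paperwork beforehand. For future batches, freeze single-use aliquots at −80 °C in PBS with 25 mM HEPES, 25 mM trehalose and 0.2% albumin, which preserves EVs much better than PBS alone.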